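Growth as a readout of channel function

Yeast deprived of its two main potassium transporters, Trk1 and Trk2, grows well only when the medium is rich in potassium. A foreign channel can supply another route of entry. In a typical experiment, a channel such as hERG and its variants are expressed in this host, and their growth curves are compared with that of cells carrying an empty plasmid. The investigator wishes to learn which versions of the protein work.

A channel poorly suited to uptake gives a growth advantage only in a narrow range, just below the potassium concentration at which the host grows unaided. For full-length hERG, that range is about 5–10 mM KCl. At the 1 mM or less customary for efficient uptake proteins, every allele looks inactive. At 100 mM, cells grow with or without a channel.

Begin, therefore, by growing washed cells carrying the normal channel or the empty plasmid in the intended medium at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. Follow them at room temperature for four to five days. Fit ln(blank-corrected OD) against time, and subtract the empty-plasmid slope from the channel slope. Assay variants where this difference is largest and repeatable while the empty-plasmid curve is almost flat. If a single value must be named for hERG in advance, use 7.5 mM.

Reports of hERG rescue are inconsistent, so verify the range in your own strain. Inward rectifiers and high-affinity transporters may need far less potassium and require separate titrations.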